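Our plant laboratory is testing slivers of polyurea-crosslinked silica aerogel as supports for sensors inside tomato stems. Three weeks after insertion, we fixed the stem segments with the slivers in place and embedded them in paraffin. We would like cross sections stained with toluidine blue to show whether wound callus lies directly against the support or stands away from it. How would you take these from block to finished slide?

Most people would reach for poly-L-lysine or silane slides, or perhaps Superfrost. However, this aerogel readily falls off all three early in staining, despite surviving embedding and sectioning. The resulting cavity, possibly stripped of adjoining cells, would leave you unable to judge callus contact.

Start with egg albumin-coated glass. It can keep the aerogel attached through H&E and coverslipping, but that rests on limited animal work, so your stems and stain need their own check.

1. Note each sliver's size and condition from your harvest records and the block face.
2. Cut at about 5 µm onto albumin, allowing spares for uneven slices.
3. Stain one stem section alongside a section of unused aerogel, which will reveal any background color.
4. View both before dewaxing and after mounting. Early absence suggests cutting or transfer damage, and subsequent loss indicates poor adhesion.
5. Continue if the material stays put, and record the coating for whoever scores it.

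Judge contact only along intact boundaries, and mark disrupted ones as not assessable. Contact does not prove growth into the nanometer-scale pores.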